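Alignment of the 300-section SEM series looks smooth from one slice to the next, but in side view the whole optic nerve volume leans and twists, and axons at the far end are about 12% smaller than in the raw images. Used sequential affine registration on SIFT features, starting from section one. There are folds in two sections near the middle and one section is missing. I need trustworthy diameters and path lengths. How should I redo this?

Redo it from the raw images with rigid transforms solved globally. Sequential affine fits accumulate small scale and shear errors, which explains your drift.

1. Mask the folds and leave a placeholder for the missing section to preserve z spacing.
2. In TrakEM2, match each section to three to five neighbors on either side, bridging the damage.
3. Optimize all sections together, fixing a clean central one.
4. Add stiff elastic alignment only if local jitter remains.
5. Confirm that axon areas match the raw images at both ends.

Measure diameters perpendicular to each axon, skipping folded sections and correcting for knife compression. Take lengths from lightly smoothed centerlines using calibrated section thickness. Even rigid alignment can straighten real tilt, so check against block edges or a block image if available.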